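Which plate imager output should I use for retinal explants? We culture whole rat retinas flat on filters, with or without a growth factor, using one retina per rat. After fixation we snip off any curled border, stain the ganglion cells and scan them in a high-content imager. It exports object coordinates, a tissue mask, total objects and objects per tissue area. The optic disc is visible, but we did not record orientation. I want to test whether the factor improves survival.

Neither summary is safe as exported. The border you snip off holds relatively few ganglion cells, so a heavily trimmed explant has more objects per area and fewer objects in total. If the factor affects curling, that alone could create or conceal an apparent survival benefit.

Use the coordinates to measure the same territory in every well. Without orientation, a circle is a reasonable approximation:

1. Mark each optic disc, and measure its distance to the nearest outer edge, ignoring the sides of relief cuts.
2. Take the smallest such distance across both groups as your radius.
3. In every explant, count cells within that radius and divide by the tissue area within it. Exclude cuts, holes and folds from both measurements.
4. Compare the groups using one density per rat.

Report the imager's densities beside yours, and compare mask areas between groups. An effect that fades inside the circle suggests unequal coverage. Check the borders as well, because explants can shrink or spread, which a fixed radius will not correct. Your result describes survival inside the circle only.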